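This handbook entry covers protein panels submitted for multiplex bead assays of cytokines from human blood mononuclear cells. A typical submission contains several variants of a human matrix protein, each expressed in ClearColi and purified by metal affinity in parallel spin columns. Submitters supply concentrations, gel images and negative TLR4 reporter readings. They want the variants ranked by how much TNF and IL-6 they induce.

1. Treat every variant with polymyxin B resin. TLR4-negative preparations can still contain monocyte stimulants, probably lipoproteins, so an untreated ranking may reflect contamination.
2. Dialyze into phosphate-buffered 150 mM NaCl at pH 7.4 and adjust to 1 mg/ml. Retain untreated material for comparison.
3. Use 200 µl of resin per milligram, washed twice with endotoxin-free PBS, and mix for 8 hours at room temperature. Pilot each variant, because these conditions are not broadly validated.
4. Remove the resin, sterile-filter and requantify, so that lost protein cannot resemble successful cleanup.
5. Compare matched dilutions of treated and untreated samples for 24 hours on THP-1 NF-κB reporters carrying added TLR4, MD2 and CD14. Run buffer, ultrapure LPS and lipopeptide controls. Do not substitute a low-CD14 line, which can detect synthetic lipopeptide yet underreport these contaminants.
6. Release variants that match buffer at the assay dose. Give the others fresh resin or remake them in mammalian cells.
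7. Include an identically processed empty-vector sample in the cytokine assay, because removal may be incomplete.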